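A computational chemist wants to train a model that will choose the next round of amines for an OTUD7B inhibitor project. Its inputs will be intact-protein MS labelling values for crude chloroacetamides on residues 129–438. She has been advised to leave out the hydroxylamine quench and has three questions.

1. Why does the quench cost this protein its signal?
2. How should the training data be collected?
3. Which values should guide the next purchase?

1. The cause is unsettled: the quench may destabilise the protein or may interfere with detecting it. This construct does lose its signal with quenched libraries, while its relative OTUD7A does not, a contrast drawn from screening experience and not a purpose-built test. Leaving out hydroxylamine works under either explanation.

2. She should collect them unquenched, since a missing protein signal gives no labelling value to learn from. After checking conversion at 1 hour, she should incubate 50 µM crude compound with 0.5 µM protein for 24 hours at 4 °C in 25 mM HEPES pH 7.5 and 50 mM NaCl. The plate needs DMSO-only, reagent-only and parent-fragment wells.

3. Surviving ester can acylate protein amines and may overstate labelling, so she should exclude multiple labellers and avoid merging these values with quenched screens. Single labellers that beat their parent on OTUD7B are the candidates. She should train on the filtered unquenched data and buy amines around the candidates that hold up as purified compounds.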